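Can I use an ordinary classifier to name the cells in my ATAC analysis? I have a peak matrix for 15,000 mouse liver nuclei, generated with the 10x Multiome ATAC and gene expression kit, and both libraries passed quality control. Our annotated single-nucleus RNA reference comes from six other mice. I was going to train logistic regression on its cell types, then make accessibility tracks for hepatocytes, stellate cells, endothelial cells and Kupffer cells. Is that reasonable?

Yes, it is. Training on RNA labels becomes a concern when the target cells have only ATAC measurements and must be aligned with RNA cells in a joint embedding. Adding a label loss to that embedding usually brings no benefit, and it tends to reduce GLUE's accuracy even on shared types. There you would integrate without labels, transfer by nearest neighbors, and require validation on ATAC cells before adopting supervision.

Your nuclei, however, each have their own expression profile. The classifier will learn from RNA and predict from RNA, and the barcode connects each prediction to its chromatin data. There is no learned alignment between modalities to damage, so go ahead as planned.

1. Remove doublets and poor nuclei, and check for ambient RNA, since hepatocyte transcripts often contaminate other liver profiles.
2. Restrict the reference and query to shared genes and normalize both identically, for example to 10,000 counts per nucleus followed by log(1 + x).
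3. Select about 2,000 variable genes in the training data. Estimate scaling there as well, and apply it unchanged to anything you predict.
4. Fit regularized multinomial logistic regression. Choose the penalty by leaving out one reference mouse at a time and scoring mean per-type recall, so that abundant hepatocytes do not dominate the choice.
5. Refit on the whole reference and predict from your nuclei's expression matrix.
6. Inspect known markers in each predicted group, and leave ambiguous nuclei unassigned. A type missing from the reference can still receive a confident label, so examine any cluster whose markers disagree with its name.
7. Join the labels to the peak matrix by barcode, including the sample identifier. Pool fragments by type and normalize for depth to make your tracks.

As a final check, confirm that each track is accessible around the expected marker genes.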